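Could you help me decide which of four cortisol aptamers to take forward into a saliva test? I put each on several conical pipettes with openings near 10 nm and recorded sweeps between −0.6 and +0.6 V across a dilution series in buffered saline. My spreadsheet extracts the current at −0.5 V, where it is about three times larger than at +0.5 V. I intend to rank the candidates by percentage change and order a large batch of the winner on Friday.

Re-extract your data at +0.5 V before ranking, or you could discard your best aptamer. Switching alters both the layer's charge density and, we think, its permeability to ions. These effects roughly offset each other in the larger current, so your present ranking could mostly reflect drift. In the smaller current they add.

1. Calculate r = log10(|I(+0.5 V)|/|I(−0.5 V)|) for each blank. Compare pipettes with similar openings and r near −0.5.
2. Plot I/I_blank − 1 at +0.5 V against cortisol concentration.
3. Rank by the size of that change relative to replicate scatter, over the concentrations you need. Count either sign, since contraction lowers this current and expansion raises it.
4. Check where each curve saturates. Solution affinity will not reliably tell you.
5. Confirm that r becomes more negative for falling responses and less negative for rising ones.
6. Before ordering, check that a scrambled version of the winner gives no response, and verify the winner's direction of movement by quartz crystal microbalance.

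This behaviour is documented for very few aptamers, so keep both polarities plotted side by side.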